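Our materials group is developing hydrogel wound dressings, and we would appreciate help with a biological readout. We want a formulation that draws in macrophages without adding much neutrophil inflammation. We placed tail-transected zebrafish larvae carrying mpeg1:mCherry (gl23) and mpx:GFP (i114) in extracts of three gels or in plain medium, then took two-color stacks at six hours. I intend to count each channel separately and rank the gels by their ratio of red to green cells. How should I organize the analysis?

Give each cell a single identity from both channels before calculating any ratio. In these fish, some neutrophils make mCherry as well as GFP. Separate channel counts enter each of them once as a neutrophil and again as a macrophage, so an irritating gel gets credit for macrophages it never attracted. The macrophage total can be about a third too high, and the error need not be equal across gels.

Start by imaging siblings that carry just one reporter, using your original settings. They establish the cutoff for each color and reveal any bleed-through. Check that your experimental stacks cover the full depth of the tail, then mark a region running from the tip of the caudal vascular loop to the cut.

Next, go through that region plane by plane and sort the cells into three classes.

- R cells are red without green cytoplasm, although they may hold green specks.
- G cells are green alone.
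- D cells have both colors spread across the same cell body. Two cells that merely overlap must be scored separately.

For each larva, the macrophage number is R and the neutrophil number is G + D. **Your ratio should be R/(G + D)**, whereas separate channel counts would give (R + D)/(G + D). Show the two numbers alongside the ratio, since it can rise through either more macrophages or fewer neutrophils.

Then tabulate D/(R + G + D) for every extract and for plain medium. You can express the error you avoided as D/R. Do not borrow a correction factor, because the evidence on its size is narrow, and the overlap is only a few percent with mpx:mCherry and mpeg1:GFP.

Finally, film a few fresh wounds to verify that D cells move like neutrophils, with rounder bodies and quicker, more direct paths than R cells. Before choosing a gel for its macrophage effect, repeat that condition with a csf1r reporter and omit pigment cells.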